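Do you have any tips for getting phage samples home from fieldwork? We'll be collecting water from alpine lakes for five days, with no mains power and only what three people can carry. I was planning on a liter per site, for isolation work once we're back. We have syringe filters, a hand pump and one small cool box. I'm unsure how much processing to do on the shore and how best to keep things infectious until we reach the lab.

I'd filter on the shore, keep the filtrate cold and dark, and leave the rest for the lab. Most phages survive five days like that, whereas microbes and particles in raw water steadily remove them. I'd also carry less, because a liter per site soon outgrows your cool box, and 100 to 250 mL is a reasonable amount for enrichment.

Prefilter cloudy water at about 5 µm, then use 0.45 µm PES or another low-binding membrane. It passes large phages better than 0.22 µm, though it lets some small bacteria through, so choose 0.22 µm if samples are likely to warm up. Syringe filters can manage these volumes in clear water, but allow several per site. For more, use the hand pump with a 47 mm holder, and try it at home first. Collect into sterile polypropylene bottles, with fresh syringes for each lake.

Aim for about 4 °C. Prechill the box, replenish it with bagged snow if available, and stand sealed bottles in a shaded stream at camp. Don't let them freeze overnight, and skip chloroform, which kills lipid-containing phages. Take 50 mL of unfiltered water per site too, plus some sediment or rock biofilm, since bacteria from the same lake are often your best hosts and sediment tends to be richer in phages.

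If you need the whole liter because your target is rare, iron flocculation saves the weight. Add ferric chloride to the filtrate at about 1 mg of iron per liter, wait an hour, collect on a 0.8 µm polycarbonate membrane and store it damp and cold. The method was developed for seawater, and redissolving the floc can cost infectivity, so trial it with a known phage in similar water and keep some liquid as backup.

Once home, start enrichments promptly for any hosts you already have, using dilute medium such as R2A broth at 10 to 15 °C for lake strains. Refrigerate half of each filtrate for the hosts you isolate later.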